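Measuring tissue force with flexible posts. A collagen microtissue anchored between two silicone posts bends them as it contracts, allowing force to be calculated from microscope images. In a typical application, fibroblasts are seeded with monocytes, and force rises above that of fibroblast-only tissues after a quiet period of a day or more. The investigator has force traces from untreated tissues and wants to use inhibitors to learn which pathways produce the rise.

A dose at seeding cannot be assumed to cover later signaling. In attached co-culture gels, tofacitinib can fail at casting yet inhibit strongly a day later, whereas TGF-β receptor blockade does the reverse.

First read the lag from the untreated traces. Give separate tissues their first dose at seeding, midway through the lag, or shortly before force rises, keeping their medium and matching vehicle. Compare final force with vehicle within donors, and verify target inhibition before excluding a pathway. Timings from gels are provisional, so establish the window in each device.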